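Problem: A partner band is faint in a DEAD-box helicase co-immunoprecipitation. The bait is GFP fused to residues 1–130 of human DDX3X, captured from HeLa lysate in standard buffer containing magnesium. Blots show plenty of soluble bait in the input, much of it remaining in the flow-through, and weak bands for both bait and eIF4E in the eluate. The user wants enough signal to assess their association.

Partners can escape during ATP turnover when the bait contains a working helicase core. That is when it pays to try wild-type protein in EDTA alongside nucleotide-containing buffers. Residues 1–130 lack the core, however, so this bait has no ATPase cycle to stall.

Keep the standard buffer and fix capture as usual. Bait in the flow-through suggests insufficient binding capacity or time, so add more anti-GFP beads or incubate longer at 4°C. Blot the fractions again, then compare eIF4E per recovered bait with a GFP-only control.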